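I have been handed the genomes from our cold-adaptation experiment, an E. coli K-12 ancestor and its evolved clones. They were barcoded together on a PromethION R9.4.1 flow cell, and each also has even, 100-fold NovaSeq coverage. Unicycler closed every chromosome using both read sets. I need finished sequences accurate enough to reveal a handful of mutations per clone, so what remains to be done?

I will run medaka first, once, with the model matching our basecaller, and then four rounds of NextPolish with the NovaSeq reads. Short-read polishing alone could leave dozens of errors, probably because short reads cannot be placed confidently in repeats. Long reads can repair those sites. Medaka may push my error count into the thousands, but those are mostly homopolymer indels that NextPolish removes, leaving a handful. I must therefore never stop at medaka. The benefit is untested in K-12, so I will also finish one clone without medaka and inspect disagreements using both read sets.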